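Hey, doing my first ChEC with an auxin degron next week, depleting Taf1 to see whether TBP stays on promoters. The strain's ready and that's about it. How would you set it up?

I'd split one log-phase culture into auxin and solvent arms, in triplicate. Assuming your strain carries TBP-MNase and OsTIR1, start with 0.5 mM IAA for 30 minutes at OD 0.5 to 0.7. This week, check by western that Taf1 drops about 90% while TBP holds steady.

Permeabilize 50 mL of cells with 0.1% digitonin, add 2 mM calcium at 30 degrees, and stop in EDTA/EGTA. Pilot 30 seconds to five minutes, choosing the earliest faint smear. Include no-calcium samples and free MNase with and without auxin.

Add spike-in DNA to the stop buffer in proportion to cell number, because depth normalization would hide a global TBP loss. Pol III genes make a handy internal control, since TBP binds there without Taf1.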